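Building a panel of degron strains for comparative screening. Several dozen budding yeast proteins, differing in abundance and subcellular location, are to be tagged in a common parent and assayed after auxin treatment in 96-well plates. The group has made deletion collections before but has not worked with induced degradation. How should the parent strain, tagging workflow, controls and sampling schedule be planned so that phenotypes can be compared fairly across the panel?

I'd use one parent with a single integrated copy of OsTIR1(F74G) under a constitutive promoter such as ADH1, induced with about 1 µM 5-Ph-IAA. This gives much less basal degradation than wild-type TIR1. Estradiol-inducible TIR1 is useful for targets that remain sensitive. Keep the receptor unfused, since in budding yeast joining Skp1 to wild-type TIR1 tends to reduce leak but slow depletion. That may not hold for F74G, so pilot any fusion first.

Tag the native loci by PCR with one C-terminal mini-AID and epitope cassette, or use a fluorescent tag for abundant proteins. Tag the N-terminus where the C-terminus is functional, as in tail-anchored or prenylated proteins. The degron must face the cytosol or nucleus, so luminal and mitochondrial matrix proteins need another approach, such as promoter shutoff. Verify junctions, expression and uninduced growth, and keep two independent clones.

Pilot about eight varied targets first. Every plate should carry each strain with ligand and matched DMSO, the untagged parent, and an essential-protein degron as a positive control. Randomise positions, fill edge wells with medium and run three replicates on separate days. Retest hits without TIR1.

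Start in log phase at about OD600 0.05 and read growth every 10 to 15 minutes for 24 hours. Sample protein from parallel deep-well cultures at 0, 30, 60 and 120 minutes, plus the assay endpoint, and score direct phenotypes within one or two doublings. Nuclear targets can clear sooner than cytosolic ones, so add 10 and 180 minute samples to the pilot.

Unlike deletions, degrons leave varying residual protein. Normalise each strain to its own DMSO control, report depletion beside phenotype, and call poorly depleted negatives inconclusive.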